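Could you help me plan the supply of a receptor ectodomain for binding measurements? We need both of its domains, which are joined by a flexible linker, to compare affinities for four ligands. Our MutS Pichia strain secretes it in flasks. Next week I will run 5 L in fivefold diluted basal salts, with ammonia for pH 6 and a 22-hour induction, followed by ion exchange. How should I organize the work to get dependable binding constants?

Your binding constants depend on having uncut ectodomain, and the most useful change is to include ammonium chloride before the cells go in.

At your pH, starting ammonium in mM is approximately 1.1 times the phosphoric acid, minus KOH, plus ammonium from added salts. Your recipe gives only around 70 mM, and a pump that responds to acidity need not keep it there. Without a supplement, degradation can arrive suddenly and leave nothing to purify. Adding nitrogen after a bad daily gel will not restore the protein.

1. For 5 L, use 26.5 mL of 85% phosphoric acid, 1 g calcium sulfate, 17.5 g potassium sulfate, 14 g magnesium sulfate heptahydrate and 4 g KOH, with your normal glycerol and trace salts.
2. Dissolve 25 to 30 g ammonium chloride in the batch, then bring it to pH 6 with ammonia. You gain about 100 mM ammonium.
3. Once glycerol feeding starts, assay ammonium and freeze supernatant every few hours. Top up early if the level is heading toward zero.
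4. Examine those samples on reducing gels, because disulfides can hold a cleaved receptor together. Harvest when full-length material is most abundant. If it breaks down with plenty of ammonium present, induce for less time at a lower cell density.
5. Dilute or diafilter before ion exchange, since initial conductivity will be about 12 mS/cm higher. Keep the full supplement until a parallel run shows that less is safe.
6. Confirm that the purified pool is intact before measuring affinities, as some clipping may remain.

Support for this advice is limited to a few related proteins, without a controlled comparison, and protease release by starving cells is only a plausible explanation. Treat next week as a pilot. Going much beyond 55 g/L dry weight or a day of induction may require more nitrogen, phosphate, potassium and magnesium.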